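Inflammatory macrophages release a burst of cytokines on their first day of stimulation. Changing the medium to remove the stimulants throws that burst away, and little more follows. Medium collected afterwards makes different macrophage subtypes seem alike in their effects on fibroblasts.

On a cut Arabidopsis stem, one bud can strongly suppress another. In some lines the leader then stops, for unknown reasons, and the second catches up, so their final lengths suggest that they barely competed.

The mechanisms differ, but in both cases a large difference has gone by the time anyone measures it.

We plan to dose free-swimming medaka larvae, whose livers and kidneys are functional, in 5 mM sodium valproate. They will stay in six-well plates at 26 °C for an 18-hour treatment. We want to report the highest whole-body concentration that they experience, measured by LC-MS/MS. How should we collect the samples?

This treatment leaves a living system many hours in which to change, and such changes can erase an early peak. Drug taken up at the start corresponds to the cytokine burst, and a morning harvest to the final bud lengths. That harvest alone could understate the maximum. Unlike buds, extracted larvae can't be measured again, so each time needs its own pool.

A constant bath doesn't guarantee an internal plateau. In zebrafish at 6–7 days, valproate can run about 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, reaching only a few percent of the bath. The cause is unproven and laboratories' results are mixed, so in medaka this is a suspicion to test.

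1. Collect pools of at least six larvae at 5 and 30 minutes and 1, 3, 8 and 18 hours, on three days.
2. Wash for 15 seconds in 1% bovine serum albumin, and include a dip-and-wash control.
3. Calibrate in larval matrix for tissue levels of 5–500 µM.
4. Report the highest sampled level with its time, and fit a plateau only if one appears.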